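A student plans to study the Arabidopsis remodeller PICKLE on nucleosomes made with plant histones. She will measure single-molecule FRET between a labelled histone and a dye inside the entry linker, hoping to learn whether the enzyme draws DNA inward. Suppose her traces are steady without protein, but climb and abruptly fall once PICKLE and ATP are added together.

Question 1. Would these traces demonstrate ATP-powered movement?

No, because her baseline omits binding. Human CHD4 on Widom 601 nucleosomes in vitro gives about half its FRET climb without ATP, and the falls occur about as readily. Whether that extends to her plant system isn't established, so she should record PICKLE alone and PICKLE with non-hydrolysable AMP-PNP. Only the further climb with ATP can be assigned to hydrolysis.

Question 2. How can she tell whether the dye alters the reaction?

She should remodel otherwise identical nucleosomes with and without it, run them together on a native gel and detect both by the same stain. Less sliding with the dye, seen reproducibly, signals interference. An internal entry-side AF555 reduces sliding by CHD4, but results are mixed across laboratories, making her own comparison essential.

Question 3. When may she adopt the straightforward interpretation?

She needs both checks, since label interference and binding are separate problems. Once sliding proves normal and the FRET changes prove to need hydrolysis, she should interpret them as motor-driven movement.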